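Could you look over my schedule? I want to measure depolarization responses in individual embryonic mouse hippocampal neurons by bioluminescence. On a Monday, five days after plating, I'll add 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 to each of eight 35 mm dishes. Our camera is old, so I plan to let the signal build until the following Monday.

A week is too long at that dose. Orange CaMBI 110 will have formed extensive fluorescent puncta by Saturday, and punctate neurons are faint and unresponsive.

Switch to BRIC and image with 100 µM diphenylterazine. The same expression protocol gives no puncta and larger responses.

If you must use the virus you have, move the session to Friday, day 4. Mark punctate cells by fluorescence before examining responses, leave them out, and report what fraction they make up. Then record with 100 µM furimazine, bringing potassium to about 30 mM final.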